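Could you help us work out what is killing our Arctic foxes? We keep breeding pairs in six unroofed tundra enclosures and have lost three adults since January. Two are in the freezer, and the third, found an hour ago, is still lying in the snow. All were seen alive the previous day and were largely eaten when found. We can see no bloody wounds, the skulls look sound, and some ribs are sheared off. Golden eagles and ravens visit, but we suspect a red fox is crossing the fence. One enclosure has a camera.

Leave today's fox where it is until you have looked in its mouth. A fox caught by an eagle may bite off feathers, and these can persist when the fatal wounds have been eaten, which takes birds only hours. Nothing you describe excludes an eagle.

1. Before touching the head, note whether the jaws are closed, since that makes their contents less likely to have arrived after death. Open them and search around the teeth, inside the cheeks, over and under the tongue, and at the back of the throat. Photograph feathers in position, collect them with clean forceps and pack them dry, away from any off the snow. Save foreign hairs, although their diagnostic value is unknown. Repeat this on the frozen pair once thawed.
2. Swab the edges of wounds for DNA, and only then skin the head, neck and forequarters. Pay closest attention to the back of the neck and the shoulders, including the flesh side of hanging skin. Look for talon punctures surrounded by hemorrhage. A red fox's bite should leave paired canine marks and crushing.
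3. Examine the skulls, but be aware that an eagle can kill this species without damaging them.
4. Look for tooth marks on the ribs. Eagles can shear ribs during a meal, so yours are no proof of a mammal, or of who did the killing.
5. Send the feathers for specialist or DNA identification, as they could come from ravens or from birds the foxes ate.

Call a death eagle predation if talon wounds bled. Call it probable if the mouth holds eagle feathers and nothing implicates another killer. If you find only feeding damage, leave it undetermined, even when the mouth is empty. Ample fat would weigh against starvation without establishing predation.

These are working rules drawn from few cases, and nobody knows how often they err. Photograph tracks and signs of struggle today, review the camera, and compare those with your conclusions. Report the eagle total with and without probable deaths.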